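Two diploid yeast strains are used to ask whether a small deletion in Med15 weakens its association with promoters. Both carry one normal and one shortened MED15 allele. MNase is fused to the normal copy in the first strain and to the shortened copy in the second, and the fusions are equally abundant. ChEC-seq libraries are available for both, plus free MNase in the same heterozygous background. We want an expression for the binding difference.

Depth-scaled upstream fusion signal F reflects targeting and accessibility, while free-MNase signal C estimates untargeted cutting. Enrichment is therefore log2(F/C), and the difference between strains is

D = log2(F2/F1) − log2(C2/C1).

The last term creates false differences when genotype changes the control's expression or cleavage. That would call for referencing each library to its own transcription end sites.

Here, both strains have the same heterozygous background and share one control. Thus C2 = C1, and the term vanishes. Divide by free MNase as usual, and read reproducibly negative D as weaker promoter enrichment of the shortened protein.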